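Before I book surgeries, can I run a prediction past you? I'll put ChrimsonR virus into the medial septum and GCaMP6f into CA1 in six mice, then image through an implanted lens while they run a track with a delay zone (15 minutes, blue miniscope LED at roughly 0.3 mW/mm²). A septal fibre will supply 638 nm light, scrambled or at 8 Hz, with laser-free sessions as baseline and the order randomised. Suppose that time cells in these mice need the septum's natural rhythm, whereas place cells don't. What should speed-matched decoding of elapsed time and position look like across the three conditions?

My first thought is whether the baseline is really unstimulated, since ChrimsonR absorbs some blue light and septal axons run beneath the lens. To spoil the comparison, the LED would have to drive those terminals enough to disrupt the natural rhythm. But 0.3 mW/mm² is dim, well off the opsin's peak, steady, and reaches only a small part of the projection. I'd expect slight local depolarisation at most.

Next I wonder whether stimulation changes running, which could masquerade as altered coding. Speed matching deals with most of that, provided I assess time within the delay zone, where position is a poor proxy for it.

That leaves what 8 Hz means to these cells. It should produce strong, regular theta, but it overrides the natural variation in frequency and phase. If time cells need that natural rhythm, I can't count pacing as a rescue.

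So I'd predict good decoding of both time and position without the laser. With scrambled light, time decoding should fall towards shuffled levels, and at 8 Hz it should also be impaired, though not necessarily equally. Position decoding should stay near baseline in all three conditions. I see nothing here that should delay the surgeries.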